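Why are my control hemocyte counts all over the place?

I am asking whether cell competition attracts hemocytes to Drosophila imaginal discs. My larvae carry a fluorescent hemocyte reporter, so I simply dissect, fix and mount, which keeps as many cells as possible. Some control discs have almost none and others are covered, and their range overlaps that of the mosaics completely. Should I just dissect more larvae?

Titrate your washes first. Hemocytes stick loosely to any disc, and that variable load can bury recruited cells, which seem to grip harder. After fixing, try three or four 10-minute washes in PBS with 0.1% Tween-20, rotating gently. Controls should lose more cells than mosaics, and that unequal retention is your signal. Rough washing strips both.

Results differ between labs, so check by counting controls and a known recruiting genotype after zero to five washes. Choose where controls become low and steady while the recruiter keeps cells. Apply that protocol to fresh samples and report wash-resistant hemocytes per disc.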